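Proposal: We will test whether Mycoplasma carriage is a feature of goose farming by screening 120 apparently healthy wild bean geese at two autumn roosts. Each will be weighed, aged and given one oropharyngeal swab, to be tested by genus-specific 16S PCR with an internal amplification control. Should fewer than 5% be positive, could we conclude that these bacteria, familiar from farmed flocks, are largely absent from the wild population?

Review: Many readers will ask whether wild birds harbour species that the primers overlook, but a genus-wide assay is a reasonable answer to that.

My difficulty is that a sample from one surface is being used to pronounce on the whole animal. Bacteria often keep to particular tissues, and those favoured by their better-known relatives can be a poor guide. When the wrong tissue is sampled, the assay correctly reports an empty tube while the host remains colonised.

Here the throat is presumably chosen because familiar chicken mycoplasmas inhabit the airways. Goose mycoplasmas, including M. anserisalpingitidis, are instead associated with the cloaca and reproductive tract. Throat swabs can miss roughly nine in ten detectable carriers, so a figure below 5% is quite compatible with most of these birds being colonised. The applicants would credit farming with a difference created by their sampling.

Cloacal carriage is common in healthy wild geese and is not confined to farmed or sick ones. The single swab should therefore go into the vent, about 1–2 cm, and be turned against the wall to collect lining as well as faeces. It should be kept cool in PCR-compatible preservative and frozen that day at −20 °C or below. The PCR and its control can stay as proposed. I would support the work if it reports cloacal positives over birds tested and compares them only with farm figures from the same site.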